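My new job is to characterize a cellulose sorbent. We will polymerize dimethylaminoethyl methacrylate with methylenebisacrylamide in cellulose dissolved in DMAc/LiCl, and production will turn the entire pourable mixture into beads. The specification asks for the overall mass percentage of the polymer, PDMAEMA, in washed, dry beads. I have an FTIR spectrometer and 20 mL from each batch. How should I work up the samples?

One band will sum every form of the polymer, and sums mislead when they are reported as one of their parts. That is a real danger in grafting measurements on this mixture. Crosslinked particles of about 30 µm can provide most of the ester signal, and must be removed before water is added, by diluting fivefold with DMAc/LiCl, spinning and filtering.

But that error requires a contributor outside the quantity wanted. My specification covers all the PDMAEMA in the beads, so gel, grafts and trapped chains all belong. Removing particles would make my sample unlike the product.

I'll therefore mix each sample well, precipitate it whole in water, wash it as the beads are washed, and vacuum-dry to constant mass. After grinding, I'll read the 1724/897 cm⁻¹ ratio against known blends and report total PDMAEMA content.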